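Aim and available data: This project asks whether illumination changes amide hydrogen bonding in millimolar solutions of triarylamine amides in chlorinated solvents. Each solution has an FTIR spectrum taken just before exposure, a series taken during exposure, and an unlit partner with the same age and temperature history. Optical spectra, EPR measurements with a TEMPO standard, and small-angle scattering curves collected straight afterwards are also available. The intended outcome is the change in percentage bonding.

Calculation: We will derive α = 1 − A/(cℓε), taking A as the 3433 cm⁻¹ integral, c as total molecular concentration, ℓ as optical path and ε as the integrated molar absorptivity of dissociated neutral material.

Interpretation: Dark values will be estimates. Illuminated values and their increases will be upper bounds, reported with radical content. This is because oxidation also depletes free N–H, and a small radical population can affect several times its number of molecules, seemingly through mixed-valence association. We will therefore make no correction by subtracting radicals.

Attribution: Features near 3200 and 1566 cm⁻¹ will be treated as oxidation markers, although they resemble red-shifted amide bands. As these assignments are not widely tested, we will compare their normalised kinetics with the 820 nm and EPR signals for each compound. Parallel N–H loss will be considered potentially due to oxidation.

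Decision rule: We will conclude that light drives hydrogen-bonded assembly only if 3290 and 1655 cm⁻¹ grow beyond the unlit partner and scattering agrees. Otherwise, we will state that no increase was established, while noting that small aggregates could escape detection.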